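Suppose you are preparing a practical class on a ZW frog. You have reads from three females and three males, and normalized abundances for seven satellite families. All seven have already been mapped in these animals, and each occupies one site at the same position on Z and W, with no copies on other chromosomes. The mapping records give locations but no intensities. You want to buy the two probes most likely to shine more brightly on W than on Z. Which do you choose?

Ranking by female/male ratio lets you down when autosomal copies dilute the difference or vary between animals, or when the useful difference is one of position. That is when you reserve probes for abundant families regardless of bias.

Here, though, the families lie only on the sex pair, at matching sites. The ratio is simply R = (Z + W)/(2Z), so W/Z = 2R − 1, which is exactly the contrast we want. Go ahead and rank by R, buy the top two, and check their brightness on female spreads before class.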